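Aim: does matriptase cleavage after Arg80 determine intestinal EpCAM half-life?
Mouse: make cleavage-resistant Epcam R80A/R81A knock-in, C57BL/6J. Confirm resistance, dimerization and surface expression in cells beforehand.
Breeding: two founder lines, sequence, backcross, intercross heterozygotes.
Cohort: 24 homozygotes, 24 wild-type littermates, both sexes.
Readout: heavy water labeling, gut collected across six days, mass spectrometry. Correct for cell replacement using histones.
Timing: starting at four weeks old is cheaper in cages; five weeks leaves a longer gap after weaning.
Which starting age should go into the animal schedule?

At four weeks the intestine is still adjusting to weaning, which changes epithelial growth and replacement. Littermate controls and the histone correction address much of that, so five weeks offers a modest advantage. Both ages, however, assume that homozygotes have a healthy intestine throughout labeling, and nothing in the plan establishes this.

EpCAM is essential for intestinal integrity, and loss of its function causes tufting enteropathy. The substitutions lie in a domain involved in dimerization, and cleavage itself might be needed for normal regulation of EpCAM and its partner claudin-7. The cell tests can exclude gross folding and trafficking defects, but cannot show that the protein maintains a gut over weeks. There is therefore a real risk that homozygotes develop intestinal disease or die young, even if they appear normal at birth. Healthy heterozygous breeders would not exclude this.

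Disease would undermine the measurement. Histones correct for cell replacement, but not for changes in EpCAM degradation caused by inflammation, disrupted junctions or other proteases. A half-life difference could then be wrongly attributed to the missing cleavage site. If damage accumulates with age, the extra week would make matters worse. The cheapest time to reduce this risk is before the allele is built. Does it need both substitutions? Matriptase cuts after Arg80, so removing Arg81 is insurance against a second cut that the plan has not demonstrated. That makes it worth doubting, although its cost to a mouse cannot be predicted from the sequence.

What is known comes from a small amount of animal work. R80A/R81A homozygotes can behave much like nulls and die around or before weaning, despite normal expression and dimerization. A lone glutamine at position 80 can suppress most cleavage with much milder effects and survival for a few months. It is not harmless, and the reason for the difference remains unresolved.

Build the two founder lines with R80Q, keeping Arg81, once that variant passes your cell tests. Pencil in four weeks to limit the time for damage to accumulate. Follow survival in the first litters and compare gut histology in a few homozygotes and wild types at four and five weeks, breeding all 48 animals only if that window is healthy.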